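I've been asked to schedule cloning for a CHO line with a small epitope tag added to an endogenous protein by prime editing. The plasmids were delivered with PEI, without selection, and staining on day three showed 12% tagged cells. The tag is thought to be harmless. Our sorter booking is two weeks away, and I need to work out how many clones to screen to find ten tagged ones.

I shouldn't budget from 12%. The tagged cells probably received the heaviest PEI dose and may be outgrown even if the tag is harmless. Falling one doubling behind would leave about 6%, nearly doubling my screen. The evidence is thin and comes from HEK293, so I'll stain every three days until the fraction steadies, then divide ten by that fraction and add a margin. If it falls, I'll mix recovered tagged and untagged cells equally and follow them for twelve days. A constant ratio would send me looking for gentler delivery.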